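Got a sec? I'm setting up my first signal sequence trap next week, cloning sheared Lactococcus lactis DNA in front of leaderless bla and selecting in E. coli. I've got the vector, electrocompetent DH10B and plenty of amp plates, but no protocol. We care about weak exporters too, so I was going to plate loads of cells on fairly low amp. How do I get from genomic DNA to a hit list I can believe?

I'd build a large library, but plate it thinly and retest every hit. Dense plating on low amp lets real positives and lysed cells destroy the drug, rescuing their neighbors.

First, spot empty vector and a known exported fusion on fresh plates containing 0, 5, 10, 25, 50 and 100 µg/mL amp. Use the lowest concentration that kills the negative control at your intended density. Your existing plates may be too strong. Check that the vector has a second resistance marker and a promoter, since otherwise you'll depend on lactococcal promoters in the inserts.

Shear about 5 µg of DNA, gel purify fragments of 300 to 800 bp, then end repair and phosphorylate them. Ligate overnight at 16 °C into 100 to 200 ng of blunt, dephosphorylated vector at a 3:1 molar ratio, alongside a vector-only control. Desalt, electroporate (1.8 kV, 1 mm cuvette), recover for an hour in SOC and plate on the backbone antibiotic. Aim for 500,000 to a million clones, because only one coding junction in six has the right orientation and frame. Check 20 for inserts by PCR, then pool and freeze.

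Plate about three times the library size at no more than roughly 100,000 cells per large plate, using your threshold amp concentration and one or two higher ones. Go thinner if satellites appear. Pick at 16 to 24 hours, including small, isolated colonies. Restreak, retransform each plasmid into fresh DH10B, and keep those that reproducibly form single colonies where empty vector cannot.

Sequence both junctions. A believable hit is in frame with bla, has a translation start and encodes a signal peptide or transmembrane segment according to SignalP or DeepTMHMM. Independent fusions to the same gene are your best evidence. List membrane proteins and lipoproteins separately, and remember that resistance reflects expression as well as export. Confirm your favorites in L. lactis, for example with staphylococcal nuclease fusions.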